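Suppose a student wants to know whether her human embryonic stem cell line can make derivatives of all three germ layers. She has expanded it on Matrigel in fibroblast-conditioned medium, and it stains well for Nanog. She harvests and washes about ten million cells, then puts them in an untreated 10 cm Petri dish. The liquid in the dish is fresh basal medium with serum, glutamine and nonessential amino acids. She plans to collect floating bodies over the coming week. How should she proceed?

Look at her recipe, and you will see that it contains no ROCK inhibitor and has never been on fibroblasts. Why do I check? Because a Petri dish does not always keep these cells afloat. Seed them thinly in conditioned medium, keep 10 µM Y-27632 present, and they attach to the bare plastic and renew themselves largely as individuals. The drug lowers myosin II activity, which loosens their junctions, and it also allows attachment in a way we don't yet understand.

Her cells left their conditioned medium behind at the wash. Their ROCK is working, and they have plenty of neighbors to stick to. She should expect embryoid bodies and follow the standard procedure.

First, she spreads the suspension evenly and leaves it in the incubator for a day or two, so that contacts can form undisturbed. She will see rounded aggregates along with some dead cells, which is normal.

Second, she feeds them about every other day. Because her sample is floating, she transfers it to a tube, lets the bodies sink, and draws off the spent medium from above. She returns them in fresh medium with a wide pipette so they don't break.

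Third, after about a week, she moves some onto gelatin-coated tissue culture wells. Now she does want attachment, because cells that spread out are easier to stain and examine. She gives them roughly another week.

Fourth, she fixes the outgrowths and stains for each lineage. She might use beta-III tubulin for ectoderm, smooth muscle actin for mesoderm and alpha-fetoprotein for endoderm.

Finally, she compares them with her undifferentiated starting cells and with controls lacking primary antibody. Nanog should have declined while the lineage markers appeared. A floating ball shows only that cells have aggregated, so it is the staining that answers her question.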